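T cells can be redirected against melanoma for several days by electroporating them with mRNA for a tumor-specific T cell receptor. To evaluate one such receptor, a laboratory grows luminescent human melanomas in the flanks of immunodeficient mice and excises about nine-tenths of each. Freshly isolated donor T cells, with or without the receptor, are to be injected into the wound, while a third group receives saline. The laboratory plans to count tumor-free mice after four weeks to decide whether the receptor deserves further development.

A four-week count could wrongly condemn a working receptor, because the control cells may cure the mice too. Unexpanded human T cells placed beside a tiny subcutaneous remnant can clear roughly 80–100% of tumors, possibly through alloreactivity or sheer local numbers. That estimate rests on thin evidence from glioblastoma and needs checking in melanoma.

Make early tumor burden the primary endpoint, since an mRNA-encoded receptor should act within days, whereas background regression tends to start after about a week.

1. Pilot each donor to establish variability, the duration of receptor expression, and the onset of control regression. Then fix the window, provisionally days 2–8.
2. Image after surgery, enroll mice within a set range of residual signal, and reimage every two days.
3. Compare changes in log bioluminescence against same-donor mock cells. Use about 16(σ/Δ)² + 1 mice per arm, where σ is the standard deviation of the change and Δ is the difference sought.
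4. Require early separation from an irrelevant-receptor arm as well. Outperforming saline does not establish specificity.

Consider expanding the cells for about five days to reduce background clearance and graft-versus-host disease. Retain the four-week count as a secondary outcome.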